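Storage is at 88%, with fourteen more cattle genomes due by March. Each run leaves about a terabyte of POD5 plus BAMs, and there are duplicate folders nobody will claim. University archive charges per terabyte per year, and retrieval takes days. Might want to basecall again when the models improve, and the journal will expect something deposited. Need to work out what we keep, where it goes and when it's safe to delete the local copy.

I'll archive one copy of the POD5, keep one aligned BAM per animal locally, and deposit the reads in ENA or SRA. Basecalling again requires POD5, and a few days' retrieval won't matter for that. Intermediate BAMs and FASTQs can go, provided the final BAM retains unmapped reads and any methylation tags. Run reports, sample sheets, model versions and final results stay in backed-up storage.

At one run per genome, I need at least 14 TB by March, plus working space. I'll find the duplicates by checksum, keep one copy of each, and give everyone two weeks' notice before deleting the extras. Anything unique but unclaimed gets archived for a year.

Finished runs go first, each with a manifest of animal IDs and checksums. Local POD5 is safe to delete once the BAM passes QC, the archived checksums match and the archive confirms it holds a second copy. Before the first deletion, I'll also restore one run and basecall a little of it.

I'll price the backlog plus 14 TB over our funder's retention period. If that's too much, and the funder allows it, I'll keep POD5 beyond publication only for irreplaceable animals and methylation projects.

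ENA is free and allows an embargo, so I can submit as runs finish. I'll ask about depositing raw signal too, which could shrink the archive bill.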